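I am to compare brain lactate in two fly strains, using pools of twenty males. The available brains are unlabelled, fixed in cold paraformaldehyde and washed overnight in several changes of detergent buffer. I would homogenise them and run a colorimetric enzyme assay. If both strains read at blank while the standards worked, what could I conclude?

Blaming processing for a missing signal can be premature, since something detectable often persists. Alkaline DNA extracts, for example, can sequence well despite strand separation, for unknown reasons. Likewise, the sensor Laconic reports resting lactate differences after 30 to 45 minutes in ice-cold 4% paraformaldehyde, possibly by retaining its shape.

But something has to remain to carry the record. These brains contain no sensor, and my assay needs lactate itself, a small soluble molecule that washes out of permeabilised tissue. The ordinary reading would be right: the lactate was lost, and the blanks say nothing about the strains. I would snap-freeze fresh brains, extract and deproteinise them, and assay as usual.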